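Compare calcium sensors with magnesium present

Magnesium brightens purified jGCaMP8f in its calcium-free state without changing its saturated fluorescence. Expect to lose about three quarters of its dynamic range in 2 mM MgCl₂. Its L27A mutant suffers similarly, while F366H and F366A lose much less, so the gaps between variants widen although their order barely changes. Because cytosol contains magnesium, screening in the usual magnesium-free buffer could lead you to discard a useful variant as a marginal improvement.

Include magnesium when comparing these sensors for cellular imaging. Prepare each candidate and its parent at matched concentration, 0.5–1 μM, in 50 mM HEPES, 100 mM KCl, 5 mM EGTA and 2 mM MgCl₂, at pH 7.5 and 20°C. Read fluorescence, add saturating CaCl₂ while keeping pH constant, and read again. Divide the second reading by the first, and shortlist by this range. Compare saturated brightness too, since F366H is less than half as bright as its parent.

Then image the finalists beside their parent in your intended cells. A physiological stimulus and 2–10 μM ionomycin provide a workable comparison, although some cells do not respond to ionomycin. Ranges measured with magnesium match F366H's severalfold advantage in HEK293T cells but overpredict it in primary endothelial cells (HUVEC), where it is about twofold with ATP and largely disappears with ionomycin. Lower magnesium sensitivity is a possible explanation for its advantage in cells, but calcium affinity, resting activation or pH sensitivity could instead be responsible. In HUVEC, GCaMP6f responds more strongly than F366H despite a smaller range in magnesium, so include an established sensor too.

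The magnesium effect is known for purified jGCaMP8f and these three mutants under the conditions above. Its size is not established at cytosolic free magnesium levels of 0.5–1 mM, at 37°C, at pH 7.2 or in other sensor families.

If you use another system or want to keep a magnesium-free screen, check first. Split each candidate and its parent in EGTA buffer at your target pH and temperature. Give one half about 1 mM free Mg²⁺ and the other KCl of equal ionic strength. Measure ranges as above, in triplicate. If magnesium shifts any candidate-to-parent ratio beyond scatter, even with the order unchanged, shortlist with magnesium. Otherwise, keep your shortlist. This tests only range, not affinity, kinetics or why responses differ in cells.

Magnesium-free buffer remains appropriate for comparing only these four sensors' saturated brightness, or for calibrating a sensor for use in magnesium-free solution. Direct comparisons in your intended intact cells need no magnesium correction. When choosing among purified sensors for imaging, shortlist with magnesium present and pick the one that performs best in your cells.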